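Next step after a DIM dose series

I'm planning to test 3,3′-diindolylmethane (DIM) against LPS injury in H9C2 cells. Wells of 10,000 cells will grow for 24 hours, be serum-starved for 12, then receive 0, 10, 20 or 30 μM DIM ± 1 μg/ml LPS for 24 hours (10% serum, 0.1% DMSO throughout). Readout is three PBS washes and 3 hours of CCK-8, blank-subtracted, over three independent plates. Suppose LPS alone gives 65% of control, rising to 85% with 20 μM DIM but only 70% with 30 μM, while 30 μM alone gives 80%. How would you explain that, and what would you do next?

DIM appears to protect at 20 μM, while its own toxicity or growth inhibition offsets the benefit at 30 μM. Independent effects would give about 52% (0.65 × 0.80), so 70% suggests that protection persists. DMSO could distort this if it differed between groups, but 0.1% is generally well tolerated and every well, including the control, receives it, so it cannot explain the dose pattern.

Next, test 15, 20 and 25 μM ± LPS, adding LDH release and cell counts to separate death from slower growth, and IL-6 or TNF-α to assess inflammation. The reading that holds is a narrow protective window, with 20 μM as your working dose.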